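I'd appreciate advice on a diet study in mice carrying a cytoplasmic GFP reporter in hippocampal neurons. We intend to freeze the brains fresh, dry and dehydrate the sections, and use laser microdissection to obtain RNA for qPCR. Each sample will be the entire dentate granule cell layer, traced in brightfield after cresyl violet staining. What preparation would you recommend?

Your standard preparation is suitable. Reporter choice matters when fluorescence tells you what to cut, because soluble GFP vanishes from fresh-frozen mouse brain after air-drying, ethanol and xylene. Someone picking individual granule cells by their dendrites would need a transmembrane fusion such as ChR2-YFP. You are tracing a stained layer in brightfield, so your boundaries will be the same whether or not any GFP remains visible.

Cut sections at your usual thickness onto the slides your instrument takes, and use RNase-free solutions throughout. Run your normal brief cresyl violet stain, finish the dehydration, and dissect promptly. The granule cell layer will appear as a densely stained band. Follow the same rule for its border with the hilus in every animal, and sample matching levels of the hippocampus.

Include both diets in each processing batch, collect into lysis buffer, and assess the RNA as you ordinarily would. Report the results as expression in the whole layer. Keep your present mice and go ahead with the routine protocol.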